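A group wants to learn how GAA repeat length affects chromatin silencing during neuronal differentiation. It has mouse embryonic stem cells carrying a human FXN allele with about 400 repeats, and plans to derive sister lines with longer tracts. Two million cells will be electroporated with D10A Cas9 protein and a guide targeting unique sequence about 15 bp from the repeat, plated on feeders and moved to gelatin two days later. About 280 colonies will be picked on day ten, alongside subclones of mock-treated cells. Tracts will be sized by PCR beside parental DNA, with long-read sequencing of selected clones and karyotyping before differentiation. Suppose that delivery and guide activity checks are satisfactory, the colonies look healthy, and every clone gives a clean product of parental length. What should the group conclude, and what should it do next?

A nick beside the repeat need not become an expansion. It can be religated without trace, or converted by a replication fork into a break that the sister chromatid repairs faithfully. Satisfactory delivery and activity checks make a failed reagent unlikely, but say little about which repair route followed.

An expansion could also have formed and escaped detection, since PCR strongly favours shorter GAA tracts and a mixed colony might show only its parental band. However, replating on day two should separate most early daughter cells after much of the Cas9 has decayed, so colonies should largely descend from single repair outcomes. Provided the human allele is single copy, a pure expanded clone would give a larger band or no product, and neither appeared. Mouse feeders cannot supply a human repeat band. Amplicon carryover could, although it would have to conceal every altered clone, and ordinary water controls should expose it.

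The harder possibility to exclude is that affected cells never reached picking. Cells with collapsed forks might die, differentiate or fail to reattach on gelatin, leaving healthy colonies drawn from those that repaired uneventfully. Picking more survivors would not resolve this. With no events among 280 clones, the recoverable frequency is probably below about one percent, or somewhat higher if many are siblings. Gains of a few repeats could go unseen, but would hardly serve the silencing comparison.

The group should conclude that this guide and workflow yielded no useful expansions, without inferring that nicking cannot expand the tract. Nor has it shown that the tract resists lengthening by other means. Which untested change would most alter the repair that follows? Another nick could again be sealed without trace, whereas cutting both strands creates ends that can be resected into the repeat and copied out of register. Cutting could also cause contractions or deletions, but the group needs only a few good clones and can discard the rest. This makes a break worth testing without guaranteeing success, particularly as results with such methods vary between laboratories.

The group should defer differentiation and run wild-type Cas9 beside D10A and mock treatment, with the same guide. It should size a few hundred cut clones, because useful events may be rare, and take early samples to see whether affected cells are being lost before picking. Any longer product should be confirmed by long-read sequencing that includes both flanks, so that a cut-site mutation is not later mistaken for an effect of repeat length.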